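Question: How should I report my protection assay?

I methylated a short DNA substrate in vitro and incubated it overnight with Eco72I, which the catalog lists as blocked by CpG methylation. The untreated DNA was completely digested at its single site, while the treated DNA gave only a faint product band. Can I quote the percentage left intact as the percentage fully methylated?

Best answer: Run hemimethylated controls first, then quote a range. The catalog label doesn't tell you what happens with just one methyl group. Eco72I cuts such sites partially, in either orientation, so expect to lose about half after 16 hours at 37 °C with 1.8 units per pmol. The rest sits in your intact band, looking fully methylated.

Order both strands with and without the methyl group and anneal all four pairings. Find a dose that finishes off the unmethylated duplex but leaves the doubly methylated one, then digest your sample alongside them. Call the fraction cut in the singly methylated controls h, and that in your sample C.

Your incompletely methylated fraction is C if all the unfinished molecules are unmethylated, and C/h if they are all hemimethylated. For instance, if C were 0.04 and h were 0.5, you would quote about 92% to 96% fully methylated.

Don't borrow my 0.5, which is a loose estimate for one dose and time. An MspJI digest is a useful positive check for methylation, but it cannot establish that both strands are modified.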